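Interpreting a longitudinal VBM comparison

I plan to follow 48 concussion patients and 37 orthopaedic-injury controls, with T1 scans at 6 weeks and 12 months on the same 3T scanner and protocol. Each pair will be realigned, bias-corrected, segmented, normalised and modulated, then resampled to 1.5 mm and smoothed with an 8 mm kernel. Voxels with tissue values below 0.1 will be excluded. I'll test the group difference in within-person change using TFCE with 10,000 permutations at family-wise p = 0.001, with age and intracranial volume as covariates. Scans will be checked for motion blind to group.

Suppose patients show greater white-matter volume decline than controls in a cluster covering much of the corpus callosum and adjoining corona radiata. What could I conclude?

You could conclude that, between 6 weeks and 12 months, concussion patients lost more measured white-matter volume in the callosal and adjoining region than injured controls did. That would be good evidence of a continuing structural change associated with concussion, consistent with atrophy after axonal injury.

Each person serves as their own baseline, and the orthopaedic group accounts for ordinary ageing, scanner drift and many general effects of being injured. Modulation lets you read the result as volume, and the permutation test gives stringent control of false positives across the search region.

The 0.1 threshold does admit edge voxels with little white matter, which might give you pause beside the ventricles. However, it is a conventional cutoff applied to both groups, so ordinary boundary noise has no reason to favour decline in patients. Any effect of those voxels would also be concentrated at the fringe, whereas your cluster covers much of the callosum and extends into the corona radiata, where tissue values are far above 0.1. A stricter mask would trim its edges and leave the finding standing.

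Report the group difference in change as a regional effect, since smoothing and TFCE do not give exact anatomical boundaries. T1 volume does not distinguish axon loss from myelin loss or resolving swelling, so describe it as greater white-matter volume decline over that interval.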